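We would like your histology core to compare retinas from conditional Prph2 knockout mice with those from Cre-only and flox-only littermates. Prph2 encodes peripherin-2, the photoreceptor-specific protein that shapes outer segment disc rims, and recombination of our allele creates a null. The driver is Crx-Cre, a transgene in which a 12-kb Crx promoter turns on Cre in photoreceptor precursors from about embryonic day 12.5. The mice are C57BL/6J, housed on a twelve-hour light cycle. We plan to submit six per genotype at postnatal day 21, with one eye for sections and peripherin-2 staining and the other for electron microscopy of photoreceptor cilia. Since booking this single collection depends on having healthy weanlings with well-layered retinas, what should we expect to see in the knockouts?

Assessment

Healthy weanlings depend on the deletion sparing anything vital. Crx-Cre is active in the pineal gland and can recombine in other retinal cells, including bipolar cells, so deletion will extend beyond photoreceptors. That matters only where peripherin-2 is needed. Mice lacking functional Prph2 throughout the body are viable and fertile, so even widespread recombination should not threaten survival or growth.

Early deletion might next seem a threat to layering. Although Cre starts around embryonic day 12.5, peripherin-2 is required when discs form, mainly from the second postnatal week, and it does not direct cell fate or migration. The layers should therefore develop normally. Photoreceptors lacking it begin dying at about two weeks, but the loss takes months to finish, leaving most of the outer nuclear layer at day 21. C57BL/6J carries neither rd1 nor rd8, and ordinary cyclic lighting should not greatly hasten the loss in pigmented eyes.

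Some photoreceptors could escape recombination of one or both alleles. Because the protein acts within the cell that makes it, these would form isolated whorled or normal outer segments without rescuing their neighbors, and the planned staining would reveal them. Protein carried over from before deletion is negligible, since Cre acts well ahead of disc formation. Any effect of Cre itself or of the floxed allele would appear in the littermate controls.

The knockouts are very likely to be healthy weanlings with well-layered retinas and a normal or modestly thinned outer nuclear layer containing some dying nuclei. Peripherin-2 staining should be essentially absent, as should rod outer segments, bringing the inner segments close to the pigment epithelium. Electron microscopy should show connecting cilia with preserved basal bodies and axonemes but no disc stacks, along with abundant small vesicles in the subretinal space. Cones may retain disorganized membranous outer segments, while both control groups should have orderly discs. Six mice per genotype is ample for so large a difference, and the day 21 collection can be booked as planned.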